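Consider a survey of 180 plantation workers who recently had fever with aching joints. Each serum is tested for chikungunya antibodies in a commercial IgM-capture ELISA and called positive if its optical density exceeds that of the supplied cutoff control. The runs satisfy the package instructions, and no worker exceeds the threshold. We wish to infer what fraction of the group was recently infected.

Start with how color arises. In a simplified model below saturation, a worker's signal is

S = b + x·C·A·D·E,

where b is background, x reflects specific IgM, and C, A, D and E are the activities of capture antibody, antigen, biotinylated detection antibody and streptavidin-enzyme.

A positive or cutoff control made of biotinylated IgM, in amount k, carries its own biotin, so

K = b + k·C·E.

Now let A or D fall to zero. K is unchanged and the run passes, yet S = b for every x. Sensitivity is zero. Neglecting false positives, the observed fraction equals the true fraction times sensitivity, so it too is zero, however many workers were infected. Replication merely measures b more precisely.

Detecting this failure requires a control whose signal contains A·D, namely serum independently known to contain chikungunya IgM. Its x should be small enough that a partial loss pulls it below the cutoff, yet large enough to pass good runs consistently.

Hence, retest with such a serum and a negative in every run, particularly on an untried lot. Estimate the fraction only from runs in which it reads positive.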